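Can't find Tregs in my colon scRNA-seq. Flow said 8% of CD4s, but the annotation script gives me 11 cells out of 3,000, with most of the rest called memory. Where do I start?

Start with the annotation. Colonic Tregs mostly have a memory phenotype and FOXP3 often goes undetected, so your expected 240 or so are probably sitting under the memory label.

1. Check how the script calls Tregs, then count CD4 cells with any raw FOXP3 counts. Many more than 11 points to the labeling rule. If it takes the highest Scanpy or Seurat signature score, memory can win everywhere, because binned control genes match abundant markers poorly and give each list its own offset. In that case, rescore all CD4 cells together with Adjusted Neighborhood Scoring (ANS), which matches controls to each marker's mean expression.
2. Recluster the CD4 cells alone with new variable genes, about 20 PCs and a resolution near 1. Look for FOXP3, IL2RA, CTLA4, TIGIT and TNFRSF4 together, with low IL7R and CD40LG. Label the whole cluster, and don't require IKZF2, since many colonic Tregs lack Helios.
3. If nothing emerges, check depth and filtering. Below roughly 1,000 genes per cell, subsets become harder to separate. Look among discarded cells, and sequence deeper if saturation is low.
4. Then revisit the flow comparison. A CD25-based gate can include activated conventional cells, and a different digestion can change recovery.

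CellTypist with an intestinal reference makes a quick second opinion for human data. If Tregs are still missing, stain for FOXP3 in an aliquot of the next suspension you load, and add CITE-seq antibodies against CD25 and CD127 to distinguish cell loss from poor detection.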